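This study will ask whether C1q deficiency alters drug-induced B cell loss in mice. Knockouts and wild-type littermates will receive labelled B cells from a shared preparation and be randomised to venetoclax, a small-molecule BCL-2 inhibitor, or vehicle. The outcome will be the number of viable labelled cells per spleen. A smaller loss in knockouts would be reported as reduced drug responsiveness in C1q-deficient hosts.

The primary analysis will be a direct comparison of genotypes. Each treated animal's depletion will equal one minus its labelled-cell count divided by the mean count in vehicle animals of its genotype. The effect estimate will be mean knockout depletion minus mean wild-type depletion. Its confidence interval will come from resampling animals within all four groups, so that uncertainty in the controls is included.

This choice follows from how the drug acts. A direct comparison can mislead when the depleting agent works with the recipient's antibodies. Staphylococcal protein A is such an agent: it underperforms in C1q-deficient mice, but reaches wild-type efficacy after they receive human polyclonal IgG. Attributing that deficit to C1q requires first comparing serum IgG levels and subclasses, then providing a common IgG if they differ.

Venetoclax triggers apoptosis by binding an intracellular protein and does not use host IgG. Antibody profiling and IgG-supplemented arms are therefore unnecessary. The study will proceed with four groups, and any reduction will be reported as an effect of host genotype on drug response.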